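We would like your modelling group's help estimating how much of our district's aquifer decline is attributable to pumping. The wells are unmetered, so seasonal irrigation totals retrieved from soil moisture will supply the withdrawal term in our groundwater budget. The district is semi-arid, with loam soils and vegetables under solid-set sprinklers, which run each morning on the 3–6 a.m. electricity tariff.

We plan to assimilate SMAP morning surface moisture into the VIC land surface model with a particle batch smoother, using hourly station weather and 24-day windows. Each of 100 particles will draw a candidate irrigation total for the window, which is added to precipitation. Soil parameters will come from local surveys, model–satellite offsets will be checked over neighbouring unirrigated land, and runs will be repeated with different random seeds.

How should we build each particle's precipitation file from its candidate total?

Your sprinklers stop at about 6 a.m., which is also when SMAP makes its morning pass. The satellite therefore sees the top few centimetres of soil near their wettest point of the day. Since the smoother rewards whichever particles match that reading, the hour at which I add water will affect the total it retrieves.

If I spread each total evenly over all hours, much of the water would evaporate or move downward before the overpass. Particles would need extra water to look as wet as your fields, so I would expect to overestimate pumping, though results on this bias differ between research groups. Applying it in occasional large doses would create drying cycles that daily watering does not produce. Random timing would let particles win through lucky schedules, and would discard something you already know.

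Your checks would not catch this error. The unirrigated land has no watering schedule to get wrong, and new seeds would repeat the same bias. Local soil surveys reduce the risk of unrealistic drainage, but cannot correct the timing. On the other hand, I see little reason to worry about treating irrigation as precipitation, because sprinklers wet the surface much as rain does. Nor do I need to model a rotation over several days, given fixed equipment that runs every morning.

I would divide each candidate total into 24 equal daily amounts and spread each across 3 to 6 a.m., on top of the station precipitation. Each of those hours receives one seventy-second of the total, so a 144 mm candidate adds 2 mm per hour, with VIC run hourly to preserve the pulse.

I would take two precautions. Put the tariff hours, weather records and overpasses on one clock, so that the model is sampled at the true observation time. Also define each total as a depth over the whole satellite footprint, and use that same area when converting to volume. I am confident in this schedule, though less so in the precision of the totals, since freshly wetted soil responds only weakly to further water.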